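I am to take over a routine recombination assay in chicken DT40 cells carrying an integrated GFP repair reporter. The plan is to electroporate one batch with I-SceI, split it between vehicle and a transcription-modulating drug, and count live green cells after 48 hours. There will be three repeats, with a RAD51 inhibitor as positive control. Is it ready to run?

The comparison assumes that the treatment can reach the signal only through the process under study. But the reporter gets treated too, and anything done to it will be read as biology. Yeast imaging offers a warning: blue light makes peroxide accumulate, yet a sensor that brightens with peroxide fades, because the light also bleaches it.

My drug is in the position of that light, although bleaching tells me nothing about direction. For that I have one narrow precedent. The BET inhibitor birabresib makes glioblastoma EJ2-GFP repair reporter cells fluoresce with no nuclease, for reasons not established. If my drug does this in DT40, recombination will read too high and I could miss real inhibition. The RAD51 control can't expose background caused by a different compound.

So it isn't quite ready. I'll electroporate a second batch with empty vector and give it each treatment at the same dose for 48 hours. If its green fraction is unaffected, I can trust the ordinary comparison. If a drug raises it appreciably, I'll withhold interpretation and remeasure at 24 hours with pre-cut, non-replicating reporter plasmids, correcting for expression with intact plasmids under each treatment.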